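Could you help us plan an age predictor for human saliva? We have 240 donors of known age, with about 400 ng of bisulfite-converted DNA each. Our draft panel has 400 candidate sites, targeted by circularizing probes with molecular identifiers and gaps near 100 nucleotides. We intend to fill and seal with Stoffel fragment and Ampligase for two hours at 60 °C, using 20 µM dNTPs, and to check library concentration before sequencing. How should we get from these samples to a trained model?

Your 20 µM dNTP concentration stands out, especially with such a short, hot fill. It looks sensible from polymerase kinetics, but in this chemistry more nucleotide can mean fewer inserts. Empty and chimeric circles could give you a concentrated library with little methylation information to model.

Begin at 5–50 nM instead. Your maximum need, calculated as genome copies × targets × gap length, is around 2 fmol per 100 ng, far below the 125 fmol in 25 µL at 5 nM. Support for this is limited and laboratories disagree, so let a pilot decide.

1. Review the design. Aim for low-GC arms of roughly 28 nucleotides with few CpGs, and swap out CpG-dense targets where you can.
2. Give each reaction 100 ng of DNA and each probe at 25 pM. Denature, then anneal at 54 °C and at 50 °C for an hour apiece.
3. Bring the volume to 25 µL with preheated mix, for a final 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Fill at 50 °C for 16 hours.
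4. First try this on spare DNA with the full panel, testing 5, 50 and 500 nM at both 50 and 53 °C. The best concentration can move with temperature.
5. Sequence those libraries. Count reads with inserts, empty reads with fewer than five bases between arms, and unrelated reads, and look for mismatched arms. Take the broadest target coverage among the conditions with high insert fractions.
6. Run the donors, collapse reads by identifier, and compare a subset with an array or pyrosequencing.
7. Fit a penalized regression on consistently covered sites, and assess it on held-out donors.

Plan on about 200 usable candidates, since an unbalanced panel may lose half. If particular age markers are indispensable, consider multiplex amplicon sequencing for them.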